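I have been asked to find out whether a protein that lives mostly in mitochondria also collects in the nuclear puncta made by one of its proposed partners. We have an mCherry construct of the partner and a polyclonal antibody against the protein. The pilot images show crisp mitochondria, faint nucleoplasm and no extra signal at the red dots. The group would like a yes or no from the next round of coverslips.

A "no" would assume that this antibody can see its target inside those dots. Antibodies can stain mitochondria, nucleoplasm and even cytoplasmic clumps while missing the same protein in nuclear puncta. I could stain for mCherry, but that only asks whether an antibody can get in. If my target's epitopes are masked, it would pass and mislead me. I need dots that visibly contain the target.

1. I will build a GFP fusion that keeps the antibody's epitopes and lacks the mitochondrial targeting sequence, so that it can reach the nucleus.
2. In this coming round, I will express it alone and with the mCherry partner, beside the experimental coverslips and usual controls.
3. I will use one anti-target staining protocol throughout, with a far-red secondary.
4. I will confirm that diffuse or cytoplasmic fusion stains in the cells I measure. I will include weak expressers and choose separate exposures for the much dimmer endogenous protein.
5. I will outline puncta using GFP and calculate (punctum − background) / (nearby nucleoplasm − background) in both green and far-red.

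If the antibody follows GFP into the partner's puncta, my negative means "no detectable enrichment". If GFP is enriched and the antibody signal is flat, the assay is blind and the answer is "undetermined". I would then try another fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene, though none of these is a proven cure. If the fusion stays out of those puncta, I have not validated the antibody there.

An overexpressed, shortened fusion in the dots would establish neither native recruitment nor binding. The evidence for this kind of miss is also slight, and its cause and frequency are unknown, so I must check our own antibody before assuming either outcome.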